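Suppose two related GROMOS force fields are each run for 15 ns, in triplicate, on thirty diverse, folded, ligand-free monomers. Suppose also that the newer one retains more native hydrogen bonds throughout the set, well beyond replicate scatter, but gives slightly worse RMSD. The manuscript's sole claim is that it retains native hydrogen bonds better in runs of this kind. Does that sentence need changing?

**When this signals trouble.** In short simulations with related GROMOS force fields, an improvement in one structural measure often accompanies a decline in another. Such conflicts survive even in sets of dozens of proteins. They undermine a conclusion when an author uses one favourable measure to call a force field more accurate overall. A general claim is also unsafe when it rests on a single protein, whose replicates cannot show how other proteins respond.

**What to check.** Set the wording of the claim beside the evidence. This sentence is about native hydrogen-bond retention alone, which is exactly the quantity measured. A worse RMSD does not alter how many of those bonds survive. The thirty proteins already cover variation between systems, and the advantage exceeds the scatter between runs.

**Action.** No extra simulations or combined score are needed. Calculate the paired retention difference for each protein, give the mean and its confidence interval across proteins, and list RMSD with the other results as usual. Keep the sentence as written.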